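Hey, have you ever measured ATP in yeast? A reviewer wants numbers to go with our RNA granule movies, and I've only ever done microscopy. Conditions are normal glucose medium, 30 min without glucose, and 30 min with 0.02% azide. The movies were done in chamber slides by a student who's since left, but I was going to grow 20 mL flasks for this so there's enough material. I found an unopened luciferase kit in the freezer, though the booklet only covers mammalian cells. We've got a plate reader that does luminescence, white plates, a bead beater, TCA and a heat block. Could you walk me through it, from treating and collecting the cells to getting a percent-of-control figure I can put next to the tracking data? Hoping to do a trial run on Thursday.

Your kit should work if you replace its lysis step with TCA extraction. First check the student's notes for the medium, washes, temperature and whether the azide sample contained glucose, which greatly affects ATP. Copy how the azide was added too, since it can slow granules much more when added directly than after a sugar-free wash. If the notes don't say, measure ATP and film granules both ways. Shaken flasks are better aerated than chambers, and starved cells depend on respiration, so I'd treat in chamber slides too. The assay needs very few cells.

Use log-phase cells at the movie density, with equal numbers per well and washes matched to the movies. At 30 minutes, add an equal volume of cold 10% TCA directly to the well, without spinning or rinsing, since ATP changes within seconds. Work in a fume hood, as acidified azide releases toxic hydrazoic acid. Scrape, transfer, leave on ice for 15 minutes and spin. Bead beat only if a trial shows that it improves yield.

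Dilute the supernatant about 50-fold in 100 mM Tris-acetate, pH 7.8, mix with reagent as the booklet directs, and read in white plates. Include medium blanks and ATP standards from 1 nM to 1 µM in matching diluted TCA, buying ATP if the kit has none.

Subtract blanks, convert to ATP, normalize to cell counts from parallel wells, and divide by the same day's glucose control, times 100. Report three independent cultures. Avoid attributing the slowing to ATP alone, since acidification and cell shrinkage can also contribute.

On Thursday, spike one extract with known ATP and dilute further if recovery is below about 80%. Run a flask alongside, and use flasks later if they agree.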